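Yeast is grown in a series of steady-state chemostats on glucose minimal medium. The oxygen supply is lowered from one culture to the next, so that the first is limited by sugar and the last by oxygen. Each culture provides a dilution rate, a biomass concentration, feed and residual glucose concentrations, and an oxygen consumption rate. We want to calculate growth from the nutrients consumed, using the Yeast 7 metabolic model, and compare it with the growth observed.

At steady state, growth equals the dilution rate D. With biomass concentration X, mass balances give the specific uptakes in mmol/gDW/h:

qG = D × (feed glucose − residual glucose) / X

qO = volumetric oxygen consumption rate / X

Growth requires ATP. Fermentation yields two ATP per glucose, while respiration yields much more but consumes six oxygen molecules per glucose. As qG/qO rises, more sugar must be fermented, and growth per glucose falls.

Flux balance analysis maximizes growth subject to metabolite balances and flux bounds. Given only qG, it takes whatever oxygen it needs and predicts growth linear in glucose uptake. We must therefore fix qO too.

This suffices only if the network's energy sources are real. Yeast 7 contains a loop through r_1117, a mitochondrial aspartate transport reaction without known literature support, which probably supplies energy without respiration. That matters little when oxygen is plentiful, but it inflates growth at high qG/qO. The procedure follows from this.

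1. For each culture, fix r_1714 at −qG and r_1992 at −qO.
2. Make the essential correction in every condition: `model.reactions.get_by_id("r_1117").bounds = (0, 0)`. Leave the genuine aspartate-glutamate exchanger open.
3. Maximize growth with and without the block, and plot predicted minus measured growth against qG/qO. The excess at high ratios should shrink, with little change elsewhere.
4. If an excess persists, hold growth at its optimum in the worst condition and minimize Σ|v|, the sum of absolute fluxes. Idle loops vanish, so survivors probably support growth. Look for internal fluxes far above qG and unusually large exchanges.
5. Compare each loop reaction with its protein's documented function. Block unsupported ones singly, rerunning all cultures each time.
6. Only then fit ATP maintenance, since changing a demand cannot remove a false supply. Assess slope and residuals alongside correlation.

The correction is untested for anaerobic growth.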